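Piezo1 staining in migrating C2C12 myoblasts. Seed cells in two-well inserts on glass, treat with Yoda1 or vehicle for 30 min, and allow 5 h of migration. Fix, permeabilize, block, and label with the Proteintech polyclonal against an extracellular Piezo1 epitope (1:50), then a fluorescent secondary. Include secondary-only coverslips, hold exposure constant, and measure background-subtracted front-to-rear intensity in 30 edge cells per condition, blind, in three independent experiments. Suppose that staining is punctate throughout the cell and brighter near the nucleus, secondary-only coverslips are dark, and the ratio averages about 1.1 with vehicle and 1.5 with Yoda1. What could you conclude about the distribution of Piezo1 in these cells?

Your dark coverslips lack the primary antibody as well as any Piezo1 signal, so they clear the secondary and autofluorescence but say nothing about what the primary binds. That matters here because Piezo1 is a scarce protein, and permeabilization exposes the whole cell interior to a concentrated polyclonal. An extracellular epitope no longer restricts labelling to the surface. Puncta with perinuclear brightening could be Piezo1 in the ER, Golgi and endosomes, but off-target binding often looks just the same, and could plausibly supply much of the signal.

It is tempting to assume that such binding cancels in a front-to-rear ratio, or between treatments. It would cancel between treatments only if Yoda1 left the other targets and the cell's geometry unchanged. Yet calcium entry can alter contractility, spreading and polarity. If the front becomes thicker, the tail thinner, or the perinuclear organelles shift into your front region, the ratio rises without any selective movement of Piezo1. Going from 1.1 to 1.5 takes only about 35% more signal in front, or 27% less behind, which is well within what shape changes could produce. Constant exposure and background subtraction remove neither effect.

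You can therefore conclude that this antibody's staining is more front-weighted after Yoda1, but you cannot yet assign the puncta, the perinuclear pool or the shift to Piezo1. Repeat the identical protocol in Piezo1 knockout or verified knockdown cells, with both treatments, and look for loss of the staining itself. Loss of the shift alone would be insufficient, since removing Piezo1 also removes the response to Yoda1. Normalize to a cell-volume or membrane marker, and add unpermeabilized staining if you want to claim surface enrichment. If the signal depends on Piezo1 and the shift survives normalization, you have good evidence of redistribution towards the front.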